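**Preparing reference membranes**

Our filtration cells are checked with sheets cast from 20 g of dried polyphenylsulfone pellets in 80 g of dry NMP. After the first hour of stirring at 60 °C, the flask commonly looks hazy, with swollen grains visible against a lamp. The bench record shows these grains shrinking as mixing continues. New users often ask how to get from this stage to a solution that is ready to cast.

1. Confirm the ingredients. With 10–15 wt.% Pluronic F127, this polymer concentration would demix on heating and need chilling to about −16 °C. This recipe contains none, so ordinary heating is appropriate.
2. Stir at 120 °C for about 5 hours, or until clear, because the grains are simply undissolved polymer.
3. Degas the closed flask at 60 °C for about 12 hours, since bubbles leave pinholes.
4. Cool it sealed to exclude moisture, check its clarity and cast at room temperature as usual.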